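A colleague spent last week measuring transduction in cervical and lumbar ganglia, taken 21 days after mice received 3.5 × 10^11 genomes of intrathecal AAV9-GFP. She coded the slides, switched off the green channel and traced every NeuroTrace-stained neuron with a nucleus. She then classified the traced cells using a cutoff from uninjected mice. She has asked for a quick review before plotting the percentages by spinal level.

The blinded tracing is worth keeping, but it assumes that expression leaves the counterstain intact. Very bright neurons can be Nissl-negative under these conditions, so her omissions would be selectively positive. As arithmetic, overlooking a fifth of positives turns a true 60% into about 55%. Her actual shortfall is unknown and could be slight.

She should switch green back on, avoid saturation and mark untraced cells that have a neuron's size, shape and nucleus, listing equivocal ones separately. Those passing her existing cutoff are A. With N traced neurons and P traced positives, she should plot 100 × (P + A)/(N + A) next to 100 × P/N for each mouse and level. A second neuronal marker would help check this untested adjustment, although injury can weaken that too.

Her count also says nothing about damage. She should log knots of small nuclei, which may mark vanished neurons, and blindly rate neighboring hematoxylin and eosin sections from lesion-free through increased mononuclear cells to nodules. Neuron numbers and sizes need comparing with controls. Wherever lesions appear, the axis should read "percent of surviving neurons."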